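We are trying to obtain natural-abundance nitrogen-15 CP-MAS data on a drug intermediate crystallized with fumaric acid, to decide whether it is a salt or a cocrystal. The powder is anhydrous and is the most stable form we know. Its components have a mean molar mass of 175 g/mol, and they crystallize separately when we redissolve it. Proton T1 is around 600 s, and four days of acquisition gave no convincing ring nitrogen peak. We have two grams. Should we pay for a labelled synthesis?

First try dry ball-milling 200 mg with 2.5 mg of anhydrous copper(II) chloride, about 1.6 mol%, for 30 minutes at 30 Hz. Your protons currently allow only about 110 scans a day. Milling with this paramagnetic salt can make them relax in seconds or so, with no need to dissolve anything. If T1 reached 1 s, signal-to-noise in a given time would rise by √600, or about 25-fold.

Experience with these conditions is narrow, and both ring nitrogens and carboxylates can bind copper. Overlay diffraction patterns of the original and milled powders, looking for extra phases or a broad halo. If you see either, start again with milder milling.

Next, run saturation recovery with logarithmically spaced delays from 0.01 to 30 s, plus several of a few minutes or more to catch any slow fraction. Acquire the nitrogen spectrum with a recycle delay of 1.3 times the resulting T1.

Because your question turns on one proton's position, also compare infrared spectra before and after treatment. Order the labelled material if the solid changes or the peak remains undetectable.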